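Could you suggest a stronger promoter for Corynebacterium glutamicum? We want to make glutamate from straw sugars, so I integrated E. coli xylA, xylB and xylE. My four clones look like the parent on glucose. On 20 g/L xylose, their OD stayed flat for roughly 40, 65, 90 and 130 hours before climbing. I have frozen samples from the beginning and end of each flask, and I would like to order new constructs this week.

Hold the promoter order and streak those final samples. Such scattered starts suggest mutants, possibly ones that have escaped a harmful part of your cassette.

Retest single colonies on xylose beside the starting clones, scoring lag separately from the slope of ln(OD) against time. Sequence the cassette in prompt growers from each flask. If one gene repeatedly carries stops or frameshifts, leave it out. If you find a substitution, perhaps in xylB, delete that gene to learn whether its activity is still required. Then make the change in your unevolved strain, and trust it only if both lag and rate match the isolates.

Meanwhile, build xylAB without xylE, since existing uptake may suffice. One transporter copy can be too much: in Pseudomonas taiwanensis with a XylE-containing xylose isomerase module, araCBAD supports good arabinose growth, but adding E. coli araE under its own promoter impairs it. Experience elsewhere is mixed, so compare both versions in your host for up to a week. Should the smaller one fail, try weak, graded transporter expression.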